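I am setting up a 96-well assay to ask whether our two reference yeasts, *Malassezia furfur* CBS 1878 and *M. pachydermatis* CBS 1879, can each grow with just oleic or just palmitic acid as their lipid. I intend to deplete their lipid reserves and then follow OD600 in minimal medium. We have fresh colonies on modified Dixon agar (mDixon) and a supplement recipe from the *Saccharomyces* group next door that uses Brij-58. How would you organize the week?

The natural first move is to copy your neighbors' recipe, but it can make usable fatty acids look unusable. Lipid-starved *Malassezia* in minimal medium can fail to grow when these acids come in Brij-58. Nobody knows why, and the evidence is thin beyond *M. furfur* on oleic acid in 1% Brij. Use 1% Tergitol NP-40, in which both your strains grow with either acid and neither grows on the carrier alone.

1. On Monday, suspend colonies of each strain in water. Leave out Tween, which supplies a mixture of fatty acids.
2. Adjust to about 5 million cells/ml in glucose, ammonium nitrate and salts, without lipid or detergent. Shake for three days at 33°C and 180 rpm.
3. Meanwhile, prepare each acid at 10 mM in 10% Tergitol, then warm and filter it. This preparation and the starvation schedule are workable, though not proven better than alternatives.
4. On Thursday, rewarm the palmitic acid stock. Dilute each stock tenfold into minimal medium with starved cells, so that the wells finish at 1 mM acid and 1% Tergitol.
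5. Give each strain Tergitol-only wells and mDixon wells, and give each supplement a cell-free blank.
6. Read OD600 every hour for 72 hours at 33°C, and subtract the matching blanks.
7. Inspect the cultures under a microscope. Palmitic acid partly aggregates, and blanks do not fully correct for the particles.

If cells grow without added lipid, wash them or starve them longer, since they may be living on carried-over lipid. If even mDixon fails, replace the inoculum. Before relying on any negative, compare 1% Brij-58, 1% Tergitol and no detergent, each with and without 1 mM oleic acid, alongside mDixon.

Score an acid as usable when its curve exceeds the Tergitol-only curve and microscopy confirms growth.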